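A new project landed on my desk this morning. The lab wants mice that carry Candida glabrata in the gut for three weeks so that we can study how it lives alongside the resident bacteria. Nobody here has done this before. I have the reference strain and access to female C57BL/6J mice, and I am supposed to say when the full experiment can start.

I can't promise a date before a pilot. Untreated carriage this long rests on one facility's experience, and elsewhere the yeast can disappear in days, for reasons nobody has established. Antibiotics would lift counts but disrupt our subject.

I'll give several cages 10⁸ cells per mouse by a single gavage, keeping chow and plain water. I'll plate undiluted stool homogenate twice weekly and cecum on day 21, expecting only about 10³ CFU/g there. If most mice plateau and stay positive, with clean saline controls, we start. Otherwise I'll verify viability and detection limits before accepting clearance.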